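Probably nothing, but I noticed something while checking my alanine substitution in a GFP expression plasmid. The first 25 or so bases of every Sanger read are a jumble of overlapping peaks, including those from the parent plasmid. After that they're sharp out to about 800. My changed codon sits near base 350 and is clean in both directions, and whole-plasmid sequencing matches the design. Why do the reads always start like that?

That's normal for Sanger sequencing, and your construct is fine. The first 20 to 40 bases come from the shortest extension products, which separate poorly in the capillary. At that size, the attached dyes have a disproportionate effect on mobility, so the peaks overlap. Cleanup also loses some short fragments, making the signal uneven.

With a clean codon in both directions and a matching whole-plasmid sequence, you can trim those bases and go ahead with expression. For future reads, keep the primer at least 50 to 100 bases from anything you need to see.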